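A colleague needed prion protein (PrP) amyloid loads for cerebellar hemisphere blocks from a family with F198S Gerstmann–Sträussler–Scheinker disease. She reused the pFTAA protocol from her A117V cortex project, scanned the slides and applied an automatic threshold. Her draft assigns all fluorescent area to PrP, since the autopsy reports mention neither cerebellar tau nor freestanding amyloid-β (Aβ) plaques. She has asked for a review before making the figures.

These loads cannot yet be attributed to PrP. In F198S cerebellum, pFTAA can leave genuine amyloid cores nonfluorescent while labelling a rim that is probably Aβ. Her masks may omit essentially every core, and the totals could be too high or too low depending on how much Aβ is present. Rims can occur without tau or freestanding Aβ plaques, and good staining in A117V does not validate another variant. Switching to HS-84 would risk the same failure.

I recommend repeating the measurement as follows.

1. For each region, stain neighbouring sections with thioflavin S, pFTAA, a mid-region PrP antibody and an Aβ antibody. Antibodies to the ends of PrP miss the cores. Do not use formic acid retrieval on the dye sections.
2. Put known pFTAA-positive tissue, such as her A117V cortex, in the same run. This separates dark cores from a failed stain.
3. Find the cores without reference to pFTAA, then score core and rim fluorescence separately. Examine Aβ in every family member, looking around each core as well as within it.
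4. Keep pFTAA only if it reproduces the thioflavin-positive, PrP-positive cores. She should expect dark centres with bright borders and plan on using thioflavin S. Test any borders by Aβ double labelling.
5. Compare the thioflavin masks with both immunostains and remove Aβ rims, which thioflavin can merge with the cores. Calculate load as 100 × confirmed core area / sampled tissue area. List total PrP-immunopositive area separately, since it includes diffuse, nonamyloid deposits and whole plaques can cover roughly twenty times the core area.

The draft should not describe any deposit as nonamyloid just because pFTAA missed it. Evidence for this dye behaviour is sparse, and the Aβ assignment rests on matching staining patterns. Rims may be absent from some plaques or relatives, so her own slides must settle what applies here.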